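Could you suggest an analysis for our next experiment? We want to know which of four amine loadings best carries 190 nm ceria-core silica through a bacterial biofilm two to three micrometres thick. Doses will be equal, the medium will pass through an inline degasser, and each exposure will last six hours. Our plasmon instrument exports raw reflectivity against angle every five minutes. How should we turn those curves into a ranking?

Bubbles are the usual menace in hours of flow, but your degasser should keep them away.

What matters more is that the thing being entered is not a fixed container. When a host rearranges during uptake, any measure of total material confounds the two events, and a growing amount of the newcomer can be buried in a shrinking total.

Most software would reduce your curves to resonance angle, which is just such a measure for the 300–400 nm next to the gold. Particles increase it, but it can nevertheless decrease for the first eight hours or so, whichever batch you add. The probable reason is that the biofilm loosens. A six-hour ranking by angle could thus discard your best penetrator. The small waveguide feature near the total internal reflection edge won't rescue it, as it can be lost when that edge rounds.

Build the ranking on how high the bottom of the dip sits. This minimum reflectivity reveals penetration sooner than the angle does, because particles near the gold scatter light and make the dip shallower.

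Record both quantities during growth. Reflectivity may rise a little and subside, so wait for both to plateau before injecting. Fit a narrow region around each minimum, keeping the raw scale. Calculate the change from injection and subtract the corresponding change in a particle-free film. Use confocal sections to verify that rising traces correspond to deep particles, since restructuring can mimic them. The best loading is then the one with the largest, fastest sustained rise, provided its lead exceeds the variation between replicates.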